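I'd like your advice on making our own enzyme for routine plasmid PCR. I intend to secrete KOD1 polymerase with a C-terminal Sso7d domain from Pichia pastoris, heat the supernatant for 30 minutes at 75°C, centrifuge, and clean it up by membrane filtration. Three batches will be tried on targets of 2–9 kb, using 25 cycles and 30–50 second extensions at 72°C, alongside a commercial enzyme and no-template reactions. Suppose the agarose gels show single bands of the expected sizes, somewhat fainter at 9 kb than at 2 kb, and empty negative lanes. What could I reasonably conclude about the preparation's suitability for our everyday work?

The detail that stands out is the extension time. Copying 9 kb in 50 seconds allows under 6 seconds per kilobase, which would be far too little for Taq. KOD is unusually fast, though, and Sso7d helps it stay on the template, so a full-length product from a plasmid is credible. A somewhat fainter band at that length is what you would expect near the enzyme's speed limit. Troublesome nuclease carryover would tend to give smears or loss of the long product, and your clean 9 kb bands would argue against it.

With correct single bands from three batches, empty negative lanes and a commercial enzyme for comparison, you could reasonably conclude that the preparation is reproducibly active and clean enough for everyday plasmid PCR from 2 to 9 kb. Gels don't measure error rate, so sequence cloned products as you would with any polymerase. Go ahead and use it, lengthening the extension when you want more of the longest products.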